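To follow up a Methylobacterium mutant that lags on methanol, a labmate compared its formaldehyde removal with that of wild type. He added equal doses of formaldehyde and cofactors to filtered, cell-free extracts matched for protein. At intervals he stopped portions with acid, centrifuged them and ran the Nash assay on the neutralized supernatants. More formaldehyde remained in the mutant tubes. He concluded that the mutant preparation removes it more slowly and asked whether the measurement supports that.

Accept the supernatant readings and calculate the removal rates as usual. Subtract the blanks, convert absorbance using fresh standards in the same reaction mixture, and fit the early, linear decline. Correct for any loss in a control without extract, then divide by protein concentration and compare independent preparations.

Supernatant becomes misleading when it stands in for the contents of intact cells. A lagging mutant may shed several times more formaldehyde than wild type simply because it retains metabolites poorly, with its internal level and survival unchanged. A question about buildup in living cultures therefore calls for dense inocula, Purpald assays of bead-beaten pellets and parallel viability counts.

These reactions, however, contained cell-free extracts. No cell envelope separates a hidden pool from the liquid being sampled, and the spin merely clears precipitated protein. The assay measures the very pool he asked about, so there are no cells to break or colonies to count. Provided the controls and replicates hold, he can report slower removal by the mutant extract under these conditions.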